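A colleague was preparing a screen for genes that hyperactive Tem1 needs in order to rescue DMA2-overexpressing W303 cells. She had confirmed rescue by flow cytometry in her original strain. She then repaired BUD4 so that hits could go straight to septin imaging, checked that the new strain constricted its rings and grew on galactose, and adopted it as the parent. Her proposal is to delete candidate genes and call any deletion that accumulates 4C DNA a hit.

The parent will probably meet the hit criterion before anything is deleted. Under DMA2 overexpression, hyperactive Tem1 restores septin clearance and proliferation whichever BUD4 allele is present, but cytometry shows restored division only with W303's native truncation. Her evidence of complete rescue was pieced together from two backgrounds. Rechecking only the repaired one would mislead too, perhaps persuading her to abandon a workable screen.

She should qualify the parent with BUD4 deliberately varied.

1. Construct the control, the overexpressor, the Tem1 mutant and the combination with each allele. Keep the actual frameshift, because a null allows septins to clear without help from Tem1.
2. Give all eight the same septin and myosin reporters.
3. Spot every strain and measure its DNA from G1 release into the second cycle, starting galactose 30 minutes before release. Look for 1C recovery, meaning division, versus 4C buildup, meaning replication in unseparated cells. Include uninduced samples to expose harm from the repair itself.
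4. Take frames about two minutes apart of the four repaired strains and at least the truncated overexpressor with and without the suppressor.
5. Sort collars into split, cleared and persistent, since insisting on two rings overlooks rescue. Note constriction separately, normally four to five minutes after splitting, and use rebudding to exclude mitotic arrest.
6. Confirm the unsuppressed block under each allele, summarize clearance, constriction, division and growth there, and then compare. Her galactose colonies reflect days of growth and cannot vouch for punctual division. Constriction without 1C recovery suggests trouble in septation or separation.

The screen belongs in whichever parent demonstrably regains 1C, most likely the truncated one. Hits should then be examined with both alleles and described by the step affected. Because the cause of the dependence is unknown, and it does not apply to every suppressor, she should repeat this qualification if she changes suppressor or strain background.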